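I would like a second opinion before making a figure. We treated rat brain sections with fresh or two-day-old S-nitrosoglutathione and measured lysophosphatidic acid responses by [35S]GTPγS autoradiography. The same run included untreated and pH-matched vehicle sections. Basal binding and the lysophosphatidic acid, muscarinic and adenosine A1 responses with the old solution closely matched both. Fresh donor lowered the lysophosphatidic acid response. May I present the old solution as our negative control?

Such autoradiograms record G protein activation under the influence of everything in a stock, including decomposition products. An old donor misleads when that residue is active, as with aged S-nitrosocysteine, which can silence receptor responses broadly. Your solution, however, matched untreated and vehicle tissue across three receptors in this very run, so it is demonstrably inactive here. Go ahead and label it the negative control. Plot each group's agonist-minus-basal binding as a percentage of the untreated response, and read the reduction as an effect of the fresh donor.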